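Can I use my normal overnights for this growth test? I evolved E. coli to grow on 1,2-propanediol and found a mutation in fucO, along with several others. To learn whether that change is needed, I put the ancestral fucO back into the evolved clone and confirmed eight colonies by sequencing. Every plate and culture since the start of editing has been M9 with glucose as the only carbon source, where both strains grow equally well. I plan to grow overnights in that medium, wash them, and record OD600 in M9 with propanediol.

Best answer: Yes, use your normal overnights.

An overnight can mislead you when it contains the test substrate alongside a supplement that rescues growth. Any cell that regains use of that substrate through a new mutation can then outgrow its neighbors. Its descendants survive washing and grow in the assay, making a necessary allele look dispensable.

Your cells have had only glucose since editing began. Regaining growth on propanediol would have earned them no extra food, so that enrichment has had nothing to drive it. There is no reason to develop another medium. Run the test as follows.

1. Start one glucose overnight from each of the eight verified colonies, so that your replicates are independent. Grow the evolved parent in the same medium.
2. Pellet the cells at 6,000 × g for three minutes and wash three times in carbon-free M9 to remove leftover glucose.
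3. Inoculate at OD600 0.01 into M9 with the propanediol concentration used during evolution.
4. Put some of each washed suspension into wells supplemented with glucose to confirm that the cells are alive.
5. Record growth for at least five days, or longer if the parent is slow, and plot each culture separately.
6. If an edited culture grows on propanediol, sequence all of fucO, since a mutation can still arise during the assay. If the gene is unchanged, retest isolates and sequence their genomes.

If the parent grows consistently and the edited cultures grow only with glucose, the fucO mutation is needed in this background. If the edited cultures grow uniformly on propanediol without new mutations, it is dispensable.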